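An alteration aimed at one function often takes a second with it, inflating the apparent importance of the first. Cutting a loop from a DNA polymerase, for example, can cripple it merely because the cut includes one DNA-contacting residue at the edge. A cut that spares this residue leaves the enzyme working in the same assay.

Likewise, spoiling the pocket through which a kinase holds its partners can perturb a separate surface that stimulates catalysis. The domain still folds, so the mutation looks clean, although the second injury possibly explains the inactivity.

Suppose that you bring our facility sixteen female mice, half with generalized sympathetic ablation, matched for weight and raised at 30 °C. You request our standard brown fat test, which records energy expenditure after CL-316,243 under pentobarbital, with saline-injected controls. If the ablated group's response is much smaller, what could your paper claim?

Your ablation, like those mutations, extends past the function under study, and the reading combines all its consequences. The extra casualty here is cardiovascular control, which probably leaves anesthetized mice unable to supply enough oxygen. Saline controls cannot correct this, and a claim of defective fat could be false.

You could claim only a smaller response under anesthesia, since that occurs even with normal brown fat. Please book awake calorimetry at 33 °C instead, with 90 minutes of acclimation, saline to assess handling, and 1 mg/kg CL after settling. Check any deficit by ex vivo respirometry. Normal cell respiration, depot mass, UCP1 and respiratory proteins would point outside brown fat.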